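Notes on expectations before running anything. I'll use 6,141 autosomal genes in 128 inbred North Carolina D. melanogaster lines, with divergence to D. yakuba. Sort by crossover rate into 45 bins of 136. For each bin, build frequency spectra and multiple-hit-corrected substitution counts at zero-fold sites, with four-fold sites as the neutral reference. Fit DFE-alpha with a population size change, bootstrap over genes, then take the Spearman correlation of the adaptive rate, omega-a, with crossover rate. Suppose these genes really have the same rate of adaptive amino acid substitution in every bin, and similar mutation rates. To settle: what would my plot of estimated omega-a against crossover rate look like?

Linked selection will reduce diversity in low-crossover bins and let more mildly deleterious mutations segregate. Fitting each bin separately, with its own size change, should absorb much of that.

Four-fold sites aren't perfectly neutral, though. Could codon selection inflate omega-a where crossing over is frequent? It would have to depress synonymous divergence relative to polymorphism substantially more in those bins. Scaled selection on codons in this species is weak, roughly one or less, which shifts that ratio by something like 10% at most. Only the difference between bins can create a slope, and autosomal codon bias varies little with crossover rate outside regions that barely recombine. Most of the bias is therefore a shared offset. As a rough estimate, the remainder is 0.01 or less in omega-a, within the sampling scatter for 136 genes.

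I expect a noisy, essentially flat plot, with at most a slight upward tilt from the lowest bins. Chance alone allows Spearman values within about ±0.3 for 45 points, and a pronounced rise should not appear.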